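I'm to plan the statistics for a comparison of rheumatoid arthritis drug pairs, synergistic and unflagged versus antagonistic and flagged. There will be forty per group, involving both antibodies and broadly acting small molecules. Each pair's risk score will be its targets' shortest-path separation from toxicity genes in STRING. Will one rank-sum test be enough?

My groups could differ in target count or connectivity, which may move the score unaided. No significance test can tell such a contribution from the intended one. In attention research, distractible people seem better at learning to ignore things, partly because they have more to suppress.

Among cancer drugs, synergistic unflagged pairs tend to lie nearer both toxicity and disease genes, possibly owing to broader or more central targets. For arthritis I can only suspect this, but I might blame the wrong group.

I won't equate closeness with risk, then. I'll add disease genes, unrelated sets and random targets matched for number and degree. I'll also run a random walk with restart probability 0.5, and apply rank-sum tests to disease and toxicity enrichment separately. That works better in cancer, apart from heart and nerve toxicity, so I'll keep those two exploratory.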